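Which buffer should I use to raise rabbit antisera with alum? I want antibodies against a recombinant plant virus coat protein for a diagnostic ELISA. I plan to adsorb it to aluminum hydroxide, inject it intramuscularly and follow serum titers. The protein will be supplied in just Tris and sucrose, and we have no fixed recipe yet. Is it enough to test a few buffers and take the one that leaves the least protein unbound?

Include a saline formulation among those you inject, even if it does not top the binding test. Try 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, calculated after adding the gel, and check that your protein stays soluble in that buffer.

Binding can miss a real difference in potency. Influenza hemagglutinin stem protein on aluminum hydroxide gives mice higher titers and better protection with that much salt than with none, though both versions share a pH and adsorb over 90%. In PBS it binds only 70–80% and still raises more antibody than in salt-free buffer.

Will a coat protein in rabbits behave likewise? My guess is that saline will do at least as well, though with both antigen and species changed, your bleeds must settle it. Measure adsorption in each final buffer, and if you also inject a salt-free version, match Tris, pH and aluminum and compare IgG at the same limiting antigen dose.

You have no established recipe to overturn, so start with saline and judge it by the titers.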